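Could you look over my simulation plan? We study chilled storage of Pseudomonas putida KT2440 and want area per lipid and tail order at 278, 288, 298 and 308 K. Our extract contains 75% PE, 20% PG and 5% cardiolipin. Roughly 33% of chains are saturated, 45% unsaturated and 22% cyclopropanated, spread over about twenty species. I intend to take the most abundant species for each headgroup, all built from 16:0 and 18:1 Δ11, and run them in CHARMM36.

I would change the tails before you start. Your selection is half saturated, well above your extract, and could partly gel at 278 K. Correcting saturation alone may still leave it too ordered, because you have discarded the assorted chains that hinder tight packing.

Use oleoyl, 18:1 Δ9, for the entire unsaturated pool. Its more central bend helps replace that lost disorder. For the same reason, use cy17:0 with its ring at 9,10.

Try 60% POPE, 15% DOPE, 20% PG carrying two cy17:0 chains, and 5% cardiolipin carrying two palmitoyls, one oleoyl and one cy17:0. Counting four tails per cardiolipin, 100 lipids contain 210 chains, of which 70 are saturated, 95 unsaturated and 45 cyclopropanated. Each class is within a percentage point of your analysis.

This has not worked uniformly elsewhere, so simulate the complete composition at your four temperatures too, with microsecond replicates at the lowest. Overlay area, thickness and trans dihedral fraction. Accept the small model if values and slopes agree, allowing roughly 0.02 nm of extra thickness in the cold.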